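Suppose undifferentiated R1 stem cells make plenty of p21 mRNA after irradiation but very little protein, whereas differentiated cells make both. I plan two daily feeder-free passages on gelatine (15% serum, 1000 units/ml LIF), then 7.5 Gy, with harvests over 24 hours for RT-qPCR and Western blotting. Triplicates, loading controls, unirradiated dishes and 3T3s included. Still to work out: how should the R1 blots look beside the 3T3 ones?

The comparison assumes that the R1 lysate represents undifferentiated cells. Residual feeders or spontaneously differentiated cells would contribute p21 protein, and a loading control would not reveal them. To approach the 3T3 signal, however, they would need to supply a substantial share of the lysate. Arrested feeders are diluted at each passage while R1 cells multiply, probably leaving roughly a few percent or less, and two days in LIF allows little differentiation. That could produce a faint band, but hardly a fibroblast-strength one.

Loading errors also need not cancel between cell types, since stem cells and fibroblasts contain different proportions of actin and other reference proteins. A discrepancy of perhaps twofold would affect the exact ratio without concealing a large contrast, and a total-protein stain covers it. Both lines are mouse, so antibody recognition should be equivalent.

At equal protein loading and the same exposure, the R1 lanes should therefore show faint or undetectable p21 throughout the 24 hours, despite clear mRNA induction by RT-qPCR. The 3T3 lanes should show a distinct band that strengthens within a few hours of irradiation. A trace in R1 on long exposure would be compatible with the premise and could come partly from leftover feeders.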